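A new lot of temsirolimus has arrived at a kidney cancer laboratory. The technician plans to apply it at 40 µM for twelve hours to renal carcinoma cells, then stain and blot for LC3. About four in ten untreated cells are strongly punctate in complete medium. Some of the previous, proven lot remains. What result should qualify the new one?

LC3-II forms at rate F and is degraded at rate kL, so its level L settles near F/k. If drug multiplies formation by a and the clearance constant by b, treated over vehicle equals a/b. Whenever b exceeds a, active drug lowers LC3, which can happen within hours in high-flux cells.

Therefore, find the direction with the proven lot before writing limits. If it lowers puncta and LC3-II, require a matching fall and loss of phospho-S6. Chloroquine pushes k toward zero, so adding it in parallel must prevent that fall. Evidence for this pattern is narrow, which makes your own reference decisive.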